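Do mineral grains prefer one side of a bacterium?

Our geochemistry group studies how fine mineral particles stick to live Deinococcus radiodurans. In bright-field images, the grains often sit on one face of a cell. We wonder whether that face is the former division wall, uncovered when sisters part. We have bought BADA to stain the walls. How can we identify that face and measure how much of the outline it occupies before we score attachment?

Best answer: Most people would pulse with BADA and look for the brightest patch, reasoning that a double-layered, actively built septum must take up the most dye. That would pick the wrong face. In live D. radiodurans, a pulse of about 30 minutes labels the outer wall and leaves the septum essentially blank. Once exposed, the former septum is the gap in the green outline.

To map it, incubate an exponential culture at 30 °C in about 30 µM BADA. After 15 minutes, add Nile Red to 15 µM, wait another 15 and wash. This membrane stain lets you see the stretches that BADA misses.

Examine some cells straight away, one channel at a time. You need fully green exteriors and red-only partitions. This behavior rests on little evidence, so repeat the check whenever you change the probe, species or pulse.

Grow the others for one measured doubling, around 130 minutes in rich broth, away from the lasers, which can halt growth. Then image them. At both times, use about 40–50 symmetric pairs from independent cultures that have just separated and have no new ingrowth.

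In the first images, measure the green wall and red-only septum of one cell. In the second, trace the exterior of a daughter pair, skipping the newly made septum. Fit ellipses to the red outlines and calculate each arc as ∫√(a²sin²t + b²cos²t) dt, where a and b are the semi-axes and t is the parametric angle. Subtracting unlabeled arcs from the perimeter gives the green length.

Test each length across times with Mann–Whitney. Both regions expand in this species, so use the later red-only fraction as your baseline for grain positions. Finally, make sure that stained cultures double normally and that the green boundaries remain distinct with minerals present, because the map depends on the label staying in place.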